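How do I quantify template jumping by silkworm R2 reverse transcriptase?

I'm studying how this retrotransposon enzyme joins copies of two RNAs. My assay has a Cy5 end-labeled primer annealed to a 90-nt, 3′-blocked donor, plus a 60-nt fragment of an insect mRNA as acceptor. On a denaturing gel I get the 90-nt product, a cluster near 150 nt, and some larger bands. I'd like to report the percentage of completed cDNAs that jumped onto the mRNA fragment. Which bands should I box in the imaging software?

Box all the longer products, but sequence them before crediting any to your mRNA. Even a 150-nt cDNA may contain no acceptor. A reverse transcriptase can jump onto another donor despite its block, at the end or internally, and copying 60 nt of a second donor would give exactly your expected size. Free primer may also initiate directly at template ends. The evidence comes from one group II intron enzyme, so you need to find out how much this matters for R2.

1. Run no-acceptor and primer-plus-acceptor controls alongside the full reaction. Inspect the no-acceptor lane at 150 nt as well as 180 nt. Confirm annealing on a native gel. Extra donor should reduce free primer, but it also adds competing targets.
2. Measure U, the completed 90-nt product together with the slightly longer band from non-templated additions. Leave out primer and incomplete copies.
3. Split everything longer into size regions and measure each intensity, I. Each molecule has one label, so do not divide by length.
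4. Cut out and sequence each region. Amplify in a way that does not require acceptor, such as through an adapter ligated to the cDNA's 3′ end. About 100 independent reads per region give fractions within roughly ten percentage points.
5. For each region, score c, the fraction of reads beginning with a properly primed, completed donor copy. Score a, the fraction of all reads in which such a copy continues into acceptor. Allow a few extra junction bases, count each molecule once, and state whether acceptor after a second donor copy counts.
6. Sum across regions: percent switched = 100 × Σ(I × a) / [U + Σ(I × c)].

The formula has not been validated, and amplification or cloning can skew the fractions. Compare the donor-derived signal you infer with your no-acceptor lane, expecting only rough agreement because the templates compete for enzyme. If both show negligible side products, intensities alone will do under those conditions. Without sequencing, call the longer-product fraction an upper bound and any control-subtracted value approximate.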